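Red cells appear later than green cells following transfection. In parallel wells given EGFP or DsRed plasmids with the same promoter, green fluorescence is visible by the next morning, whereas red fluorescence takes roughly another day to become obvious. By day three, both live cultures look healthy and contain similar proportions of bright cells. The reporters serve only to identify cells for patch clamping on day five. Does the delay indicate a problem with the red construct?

No, that delay is normal for DsRed. Its chromophore matures much more slowly than EGFP's, so the protein takes longer to become visible even when both plasmids are expressed equally well. Similar proportions of bright, healthy cells by day three show that the construct and transfection are working.

Go ahead and patch on day five, choosing healthy, moderately bright cells and keeping illumination brief. If a future experiment needs red cells the morning after transfection, a faster maturing reporter such as DsRed-Express2 or mCherry would help, but there's no reason to switch for this one.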